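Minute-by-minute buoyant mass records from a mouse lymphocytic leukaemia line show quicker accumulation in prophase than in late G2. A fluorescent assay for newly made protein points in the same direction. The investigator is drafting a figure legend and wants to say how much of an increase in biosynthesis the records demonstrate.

Cells swell in early mitosis, and the solutes they take up can count as buoyant mass.

**Does the protein assay validate the slope?**
No. Swelling can produce the excess while translation also rises.

**Which experiment is missing?**
Reweigh cells with vehicle or EIPA, a swelling inhibitor, starting at 10 µM. Verify suppressed swelling and preserved G2 growth, then compare mitotic-to-G2 rate ratios.

**When does the inhibited slope better reflect biosynthesis?**
It does when translation, measured with and without EIPA, is unchanged. Any excess lost is then swelling-associated. If translation falls, the contributions remain inseparable.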